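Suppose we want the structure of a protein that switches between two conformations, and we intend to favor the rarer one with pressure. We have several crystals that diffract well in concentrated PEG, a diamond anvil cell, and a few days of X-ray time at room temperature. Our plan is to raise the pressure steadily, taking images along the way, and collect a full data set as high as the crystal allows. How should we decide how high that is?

Each image in a pressure series comes from a crystal that has lived through all the earlier steps. You write one pressure beside the image, but the crystal's response can also depend on how it got there. When the spots vanish, you have learned where that particular ramp fails, and you have yet to establish the crystal's limit.

Trigonal crystals of H-Ras bound to GppNHp show how much this can matter. In concentrated PEG at room temperature, they lose all diffraction when compressed continuously past 300 MPa. Held overnight at about 200 MPa first, they diffract well at 500 MPa and beyond. Steady compression alone can hide half or more of the usable range.

Nobody knows why. Waiting might let the molecules switch together, or time in PEG might toughen the lattice. The evidence is qualitative and comes from that one system, so for your protein this is a possibility to check.

First, compress normally. If the crystal reaches the pressure you need with good diffraction and stable cell dimensions, collect your data.

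Second, if diffraction disappears, repeat with another crystal and note the failure pressure. You can leave the failed crystal at the target overnight and retest an unexposed region. If it recovers, waiting there is enough.

Third, and most important, when the failure is reproducible, take a fresh crystal to about two-thirds of the failure pressure and hold it overnight before climbing to the target. That fraction is a starting guess, and the shortest useful wait is unknown.

Should your conclusion depend on why the hold helps, compare it with an equally long ambient-pressure soak in the same medium, using the same ramp rate.

If the hold gives usable diffraction, adopt it and schedule the extra night. Otherwise, try a much slower ramp, another medium or another crystal form.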